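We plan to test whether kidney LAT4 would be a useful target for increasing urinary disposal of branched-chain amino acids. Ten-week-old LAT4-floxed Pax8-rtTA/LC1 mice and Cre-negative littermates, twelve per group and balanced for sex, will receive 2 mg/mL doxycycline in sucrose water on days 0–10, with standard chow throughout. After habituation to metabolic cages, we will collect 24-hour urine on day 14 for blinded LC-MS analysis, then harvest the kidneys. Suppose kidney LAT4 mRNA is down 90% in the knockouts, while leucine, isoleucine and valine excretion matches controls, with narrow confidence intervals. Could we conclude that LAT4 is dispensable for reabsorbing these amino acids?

Let's start with a filtered leucine molecule. It enters the proximal tubule cell through apical transporters, mainly B⁰AT1, and only then meets LAT4 on the basolateral side. Without LAT4, it could reach the blood through LAT2, or be transaminated, oxidized or built into protein. It spills into urine only if these outlets fall short and apical uptake backs up. Normal urine can therefore show that removal from the lumen is intact, which is what matters for our disposal strategy, but cannot establish normal return to the blood.

Could we miss a real leak? Habituation, full-day collections and narrow intervals make noise an unlikely explanation, and both groups receive doxycycline and sucrose. Pax8-rtTA spares the intestine, so absorption should be preserved. However, if knockouts have lower plasma concentrations, they could lose a larger fraction of a smaller filtered load and excrete the same amount. A close match for all three amino acids would be something of a coincidence, so we rank that lower.

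All of this assumes that the transporter is gone on day 14. Doxycycline induces Cre, Cre excises the gene and the message decays, but LAT4 already in the membrane keeps working until it is degraded. Adult tubule cells rarely divide, so little is lost by dilution. We collect at most fourteen days after excision, and only about four for the last cells to recombine. We don't know the protein's half-life here, but if it were a week, at least a quarter would remain. With spare reabsorptive capacity on standard chow, that could keep urine normal despite a 90% fall in mRNA.

So we could not conclude that LAT4 is dispensable, and would risk discarding a useful target while it was still functioning. We should stain the harvested kidneys for basolateral LAT4 with a validated antibody and, if appreciable protein remains, repeat the collection in a cohort given long enough to lose it.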